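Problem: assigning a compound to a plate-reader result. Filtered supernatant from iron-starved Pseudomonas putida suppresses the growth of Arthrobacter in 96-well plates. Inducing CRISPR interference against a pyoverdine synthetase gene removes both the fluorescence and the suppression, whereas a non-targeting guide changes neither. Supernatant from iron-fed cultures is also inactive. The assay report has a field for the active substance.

Explanation: Leave that field as "unidentified" for now. Silencing pyoverdine synthesis may also stop another antimicrobial, perhaps through shared machinery or signalling. Feeding iron shuts down the same pathway, so it cannot distinguish the two.

Remedy: The decisive test is to add back the pure compound. Bind pyoverdine from filtered supernatant to C18, wash with water, elute with 70% acetonitrile and evaporate the solvent. Confirm purity by HPLC. Measure how much pyoverdine the inhibited wells contained, then run a dilution series bracketing that concentration with the same Arthrobacter and broth. Include wells with iron-saturated pyoverdine and solvent blanks.

Next, grow the producer in several low-iron media and compare pyoverdine content with activity. Test all extracts in one assay broth, since medium affects sensitivity. An inactive extract rich in pyoverdine argues that something else is needed. In that case, fractionate active and silenced cultures side by side and assay every fraction.

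Enter pyoverdine if realistic doses reproduce the suppression and activity purifies with it. Relief by iron loading then supports iron withholding.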